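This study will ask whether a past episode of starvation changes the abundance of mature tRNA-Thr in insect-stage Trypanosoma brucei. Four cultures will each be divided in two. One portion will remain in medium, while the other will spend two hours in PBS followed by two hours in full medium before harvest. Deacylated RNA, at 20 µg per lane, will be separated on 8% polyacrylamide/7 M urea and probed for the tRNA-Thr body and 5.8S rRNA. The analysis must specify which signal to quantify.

The main full-length tRNA-Thr band will be quantified as mature tRNA in both groups.

Band identity needs special attention when these cells are harvested while still starving. At that point, tRNA-Thr lacking its 3′ CCA forms a separate band above the intact molecule on this gel, despite being three nucleotides shorter, and assigning the pair by length reverses them. That upper band disappears rapidly on refeeding. Because the treated cells will have had two hours in full medium, it will be gone by harvest, and the controls will never have been starved. No additional assay of 3′ ends is required.

Each blot will be imaged below saturation. Local background will be subtracted from the tRNA-Thr and 5.8S signals, and the first will be divided by the second. Any tRNA halves will be recognized by their much faster migration and excluded. For each culture, the normalized value of the recovered portion will be divided by that of its continuously fed partner.

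We will report the geometric mean of the four ratios, with its confidence interval, as the change in mature tRNA-Thr.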